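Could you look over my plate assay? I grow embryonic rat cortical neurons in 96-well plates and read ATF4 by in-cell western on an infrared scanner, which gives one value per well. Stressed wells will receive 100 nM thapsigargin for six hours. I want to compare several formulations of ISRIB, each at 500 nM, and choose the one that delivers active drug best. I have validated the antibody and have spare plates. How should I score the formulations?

The usual score would be loss of ATF4, but that could make every formulation look useless. In these neurons, active ISRIB can leave ATF4 nearly intact while partly restoring translation. Any decline in a whole well may come largely from glia.

Rank the formulations by neuronal protein synthesis instead. Include matched vehicles, thapsigargin alone, and thapsigargin with 2 µM GSK2606414, a PERK inhibitor that should suppress ATF4. After five hours, label sister wells for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, including a cycloheximide control. Attach a fluorophore by click chemistry, and measure individual MAP2-positive cells under a microscope, since your scanner cannot resolve them.

For translation and ATF4 separately, compute (stressed − stressed with drug)/(stressed − vehicle). A working formulation may give partial reversal for translation and almost none for ATF4. Confirm the parent stock in HEK293 cells, where ATF4 should fall.

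Support for this neuronal pattern is thin and labs disagree, so check both outputs on a pilot plate with ordinary ISRIB first.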